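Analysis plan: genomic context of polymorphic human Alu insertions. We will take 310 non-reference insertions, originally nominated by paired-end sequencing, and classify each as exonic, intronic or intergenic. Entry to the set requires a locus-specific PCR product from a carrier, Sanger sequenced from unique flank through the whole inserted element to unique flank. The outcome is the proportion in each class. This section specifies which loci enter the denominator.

All 310 loci will enter. Location filters matter when an insertion is inferred from read alignments alone. In that setting, human candidates near 7SL RNA annotations are often false, going by PCR without a matched comparison, and alignment inspection shows pairs beside reference Alus imitating insertions. Here every inserted allele is amplified and sequenced through both junctions, so no entry depends on how the discovery reads mapped. Masking would only discard real insertions. We will intersect the full set with the gene annotation and report each class as a fraction of 310.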